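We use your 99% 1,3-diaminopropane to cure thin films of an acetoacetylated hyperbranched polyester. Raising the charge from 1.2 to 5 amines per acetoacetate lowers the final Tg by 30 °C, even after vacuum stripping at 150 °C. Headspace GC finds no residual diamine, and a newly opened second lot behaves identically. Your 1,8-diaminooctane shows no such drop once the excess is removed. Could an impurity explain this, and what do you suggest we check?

An impurity is unlikely. Two lots behaving identically, together with the contrast with 1,8-diaminooctane, points to a reaction of 1,3-diaminopropane itself.

In excess, much of the diamine attaches by only one end, and its free amine can fold back to form a six-membered cyclic aminal, capping a site that would have been a crosslink. This is the probable cause, though it needs confirming in your polymer. The ring can survive stripping at 150 °C even in thin films, so Tg peaks near stoichiometry and then falls, with no diamine in the headspace. Some rings might also split off a volatile cyclic amidine, leaving an unreactive acetate end. Diaminooctane cannot readily form such a ring, so its excess can exchange out as the network closes.

The other plausible cause is aminolysis of the polyester backbone, which excess amine promotes at 150 °C, although we would expect some loss with diaminooctane too. Simple pendant amines are also invisible to headspace GC, but should diminish with longer stripping.

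We suggest first comparing infrared spectra, swelling and gel fractions at both loadings. Weaker enamine bands near 1650 and 1600 cm⁻¹ without new amide bands support cyclisation. Growing amide and hydroxyl bands indicate aminolysis. Your backbone will probably mask the aminal's bands near 1740 and 1240 cm⁻¹. Nitrogen content can look stoichiometric despite lost crosslinks, so rely on swelling or rubbery modulus instead.

For a clearer answer, heat ethyl acetoacetate with five amine equivalents of each diamine in pressure-rated vials, following your cure schedule, and analyse by NMR or GC-MS. A quaternary carbon around 65 to 70 ppm suggests aminal, while ethyl acetate and 2-methyl-1,4,5,6-tetrahydropyrimidine would confirm cleavage. Check your stripping condensate for the latter too, since a headspace method set up for the diamine could miss it.

For your next films, use 1.0 to 1.2 amines per acetoacetate, counting two per diamine molecule, and let them gel covered at room temperature before heating. A few loadings between 1 and 2.5 will locate your own Tg maximum. If you need a large excess, stay with diaminooctane or try 1,6-diaminohexane, which is easier to strip. Should you still want to exclude an impurity, cure one film with a freshly distilled centre cut, and send us both lot numbers if it behaves differently.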